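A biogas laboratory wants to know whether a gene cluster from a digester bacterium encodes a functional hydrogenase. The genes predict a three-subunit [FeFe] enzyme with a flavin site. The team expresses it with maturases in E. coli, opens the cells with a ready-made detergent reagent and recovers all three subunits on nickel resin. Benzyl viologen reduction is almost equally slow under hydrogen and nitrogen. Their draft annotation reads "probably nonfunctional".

Question 1. Do the data justify the annotation?

They do not. A complex extracted with detergent can purify well yet retain only a few percent of its activity. Recovering the subunits does not show that their catalytic machinery survived.

Question 2. What should the team do next, given that it has no glovebox?

It should sonicate a new pellet in nitrogen-saturated loading buffer supplemented with 1 mM DTT and 2 mM FMN. Suitable settings are about 20% amplitude, 5 seconds on and 5 seconds off, in ice water, until protein release levels off. With argon over the cells and extract, active enzyme can be recovered at the bench. The team should then measure hydrogen-dependent activity per milligram in both extract and eluate.

Question 3. What remains uncertain, and how can it be checked?

Support for switching comes from a single complex, and some hydrogenases tolerate detergent. Dividing one pellet between both methods with identical additives tests this enzyme. Certain hydrogenases also reportedly deteriorate faster without fresh dithionite, so buffers with and without it deserve comparison on a compatible resin.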